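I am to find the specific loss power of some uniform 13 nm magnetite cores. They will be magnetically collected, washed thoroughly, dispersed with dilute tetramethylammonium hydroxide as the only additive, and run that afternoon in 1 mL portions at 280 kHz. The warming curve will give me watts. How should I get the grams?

An iron assay would be easiest, although it means letting a total speak for one of its parts. That exaggerates the part whenever something else feeds the total. In ferrofluids stabilized with warm citric acid, something does: etching leaves dissolved complexes and tiny fragments, which count as iron but barely heat, so the particles look feeble.

Do I have any such second pool? Washing will remove leftover salts, and afterwards the cores meet only dilute base, which doesn't dissolve magnetite. There is no acid or chelator to etch them.

So total iron will represent my cores. I'll digest an aliquot, assay it colorimetrically, divide by 0.72 to get magnetite mass, and use that to normalize the loss-corrected heating power.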